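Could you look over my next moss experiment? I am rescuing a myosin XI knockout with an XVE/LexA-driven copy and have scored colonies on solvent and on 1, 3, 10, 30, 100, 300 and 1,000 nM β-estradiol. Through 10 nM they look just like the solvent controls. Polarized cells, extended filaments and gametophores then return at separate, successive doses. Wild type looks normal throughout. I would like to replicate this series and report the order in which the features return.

Your series suits this line, so go ahead and repeat it. Broad spacing causes trouble when a line is so responsive that several developmental transitions fall between solvent and the first dose. Such a line is already largely rescued at 1 nM and needs closely spaced plates below that. Yours still looks null at 10 nM, and your existing doses separate the features you care about. Extra subnanomolar plates would only give you more null colonies.

Start independent cultures, use the same concentrations, and keep the solvent equal on every plate. Retain the wild-type controls and your top dose of 1 µM. Score each feature at the same age as before, preferably with the plate labels hidden, and record the lowest dose at which it appears reproducibly.

Report the resulting order, giving each threshold as lying between the last negative dose and the first positive one. Describe those concentrations as belonging to this line, since another insertion may respond differently.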